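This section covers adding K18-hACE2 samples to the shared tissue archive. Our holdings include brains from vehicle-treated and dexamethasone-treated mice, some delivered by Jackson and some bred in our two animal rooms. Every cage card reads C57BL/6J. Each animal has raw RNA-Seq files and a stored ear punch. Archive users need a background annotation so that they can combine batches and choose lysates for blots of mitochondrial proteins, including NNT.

1. Leave Nnt status as unknown until you have evidence for that animal. C57BL/6J carries an Nnt deletion, but this line's founders were C57BL/6J × SJL/J, and SJL/J has the intact gene. Copying the cage card can mislabel an entire shipment. Test direct Jackson purchases and backcrossed mice alike, exempting only offspring of two verified homozygotes.

2. Run ear-punch PCR that distinguishes the intact and deleted alleles. Detecting both is what reveals heterozygotes.

3. To use the sequencing instead, extract retained exon 2 and deleted exon 9 from a full-length Nnt transcript. Confirm that the second target is inside the deletion, since annotations number exons differently.

4. Count exact 31-base matches to each exon in the raw reads with BBDuk, scoring a pair once if either mate matches. Gene totals mislead because the deleted allele still yields RNA and the reference genome is C57BL/6J.

5. Score clear support for both exons as "intact allele present," ample exon 2 alone as "homozygous deletion," and little of either as "unknown." Exon 2 shows whether the transcript was adequately sampled.

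6. Before accepting a zero, calculate the exon 2 count × the exon 9 to exon 2 ratio in similarly prepared carriers × 0.5. This approximates a heterozygote's exon 9 count and must comfortably exceed five. Send borderline calls and questions of zygosity to PCR.

7. Store genotype, supplier and pedigree in separate fields. An intact allele rules out pure C57BL/6J but names no other strain, and a deletion cannot certify purity.

8. Cross-tabulate genotype with source and treatment before combining batches, because background can influence outcomes. Use genotype as a covariate where it varies independently, and declare confounding otherwise.

9. Label lysates from the genotype. Full-length NNT is expected in carriers and absent in deletion homozygotes. Give no prediction for untyped animals, since either outcome is possible.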